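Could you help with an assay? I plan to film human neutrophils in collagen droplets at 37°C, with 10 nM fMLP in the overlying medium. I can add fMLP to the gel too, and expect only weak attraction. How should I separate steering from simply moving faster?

Be careful about taking your zero from a sample that also receives the stimulus. Any response it shares with the test vanishes on subtraction. Antiviral coatings can look useless this way, because the bare steel used for comparison can itself reduce recoverable virus.

Your steel would be a droplet with equal fMLP inside and out. Equal additions don't guarantee a flat concentration: limited evidence shows slight outward drift, possibly because collagen adsorbs attractant. Subtracting that could erase much of your weak response.

Use those droplets only to measure the rise in speed over fMLP-free ones. For steering, check that fMLP-free droplets have near-zero outward velocity, and subtract that from your gradient result. Then put fMLP in the gel alone, which should draw the cells inward.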